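A dot glimpsed on a picture is remembered as lying nearer certain regions. Fit those memories with a preset number of attracting points, and neighbouring regions get merged and misplaced, because the model cannot add another point.

Oxygen isotope effects fitted to microbial incubations should be constants, yet they can shift with the water's labelling, probably by absorbing unmodelled oxygen exchange. Both models lack something, and their estimates bend to cover the gap.

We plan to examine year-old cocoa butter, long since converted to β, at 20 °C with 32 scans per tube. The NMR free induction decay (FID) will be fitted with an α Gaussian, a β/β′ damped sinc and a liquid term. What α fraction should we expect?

This plan also dictates a structure, leaving the estimates to make up any shortfall.

| Case | Imposed | Distorted |
|---|---|---|
| Memory | Point count | Locations |
| Isotopes | Exchange model | Isotope effects |
| Fat | One sinc | α amplitude |

The Gaussian probably takes up leftover β/β′ signal, falsely suggesting that α survives storage.

With one function per phase, expect roughly 15–30% α despite its absence. Instead, append CPMG echoes to 100 µs of FID and fit non-negative distributions. Hold α within 11–13 µs, let β/β′ have both damped sincs and 17–45 µs exponentials, and provide semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s) classes. Apparent α should fall to several percent or less, much closer to what diffraction shows.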